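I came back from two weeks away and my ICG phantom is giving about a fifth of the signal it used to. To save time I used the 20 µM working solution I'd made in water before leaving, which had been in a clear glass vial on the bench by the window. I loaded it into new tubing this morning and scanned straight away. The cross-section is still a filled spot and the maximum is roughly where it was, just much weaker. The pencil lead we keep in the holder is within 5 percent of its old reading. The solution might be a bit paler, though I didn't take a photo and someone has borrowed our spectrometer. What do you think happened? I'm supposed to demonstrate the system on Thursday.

Your ICG has almost certainly degraded. Dilute ICG in water deteriorates over days, and faster in light, so two weeks by a window could easily cost you that much signal. The steady pencil lead reading says the laser and detector are fine, and the filled spot argues against a bubble or dye collecting on the wall.

To confirm it, scan a fresh 20 µM solution beside the old one in identical tubing, today if possible. You won't need the spectrometer. For Thursday:

- Dissolve fresh powder at about 1 mM (0.78 mg/mL) in DMSO, and freeze foil-wrapped aliquots at −20 °C. A water stock is fine if made on the day.
- Dilute 20 µL of stock into 980 µL of water that morning. Avoid saline or PBS, since salt encourages aggregation.
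- Fill a spare tube, keep both dark, and shutter the laser between scans to limit bleaching.

If the fresh solution is also weak, check that the tubing matches the old material and bore and sits at the same depth, then try another vial of powder.

I'd also seal up a tube of diluted India ink. It lacks ICG's spectral peak, but it is stable and will give you a dependable image for the demonstration.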